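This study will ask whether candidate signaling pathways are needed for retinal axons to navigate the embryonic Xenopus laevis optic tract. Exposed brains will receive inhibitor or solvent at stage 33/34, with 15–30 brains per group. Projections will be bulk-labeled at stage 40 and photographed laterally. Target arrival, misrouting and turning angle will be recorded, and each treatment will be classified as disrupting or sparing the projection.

The analysis will also include a width ratio, because many axons can stop at the mid-diencephalic turn while others arrive normally. Such tracts narrow by roughly half, yet can pass arrival and misrouting criteria and may show ordinary angles.

Pilot controls will determine landmarks, tract boundaries and the end of the measured region. A blinded scorer will record W1, the width perpendicular to the tract at the turn, and W2, the maximum width beyond it. W2/W1 will be calculated for every well-filled brain regardless of tectal innervation, and compared with solvent controls. Where no axons pass, W2 will be zero. Tracts ending before the turn will form a separate category.

Both widths and the degree of bundling will be reported, since a broadened turn depresses the ratio and distal spreading can disguise a stall. Reduced W2 with axon endings at the turn will be taken as evidence of stalling, with a later stage examined for delayed growth. A treatment will be classified as sparing the projection only when the conventional scores and the width measurements both agree with controls.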